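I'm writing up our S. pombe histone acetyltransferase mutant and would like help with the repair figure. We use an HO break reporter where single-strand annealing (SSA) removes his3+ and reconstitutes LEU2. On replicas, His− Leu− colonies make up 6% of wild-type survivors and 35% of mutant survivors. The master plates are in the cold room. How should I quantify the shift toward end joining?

First find out what those colonies contain, because a colony can complete SSA and still fail on the leucine-free replica. Pick 10–20 double negatives per strain from the masters and sequence their reporter junctions, with parental and Leu+ controls. Call end joining only where you see its junction. If f is the fraction showing SSA, plot (His− Leu+ + f × His− Leu−) / all colonies, corrected for uninduced background. Evidence for such miscounting is sparse, so let your own sequences decide. Then follow cutting and SSA product by qPCR over time, since your mutant may simply finish SSA later.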